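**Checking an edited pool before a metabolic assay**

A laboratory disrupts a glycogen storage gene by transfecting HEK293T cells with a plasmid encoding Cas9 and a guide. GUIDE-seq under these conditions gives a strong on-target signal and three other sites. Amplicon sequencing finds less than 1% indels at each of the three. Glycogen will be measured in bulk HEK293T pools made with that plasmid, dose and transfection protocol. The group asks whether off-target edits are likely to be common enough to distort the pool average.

Begin by comparing the cells in which sites were discovered with the cells about which a conclusion is wanted. Trouble arises when a list from a plasmid-transfected line is used to vouch for primary cells treated with ribonucleoprotein. Susceptibility can rank differently in the two systems, so a therapeutic claim requires sequencing both experimental hits and computational predictions in the primary cells.

Here, discovery and application share the same line, plasmid, dose and protocol. There is no change of system to reorder the sites, and the frequent cuts that could move a bulk average are those GUIDE-seq detects best. The ordinary follow-up of sequencing its hits is appropriate.

At each site, divide indel-containing reads by total aligned reads and compare the result with an untransfected control. Confirm efficient editing of the intended gene in the same way. With each off-target site below 1%, only a small minority of cells carry these edits, and a substantial shift in average glycogen is unlikely to come from them.

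The group can proceed, reporting the three frequencies and noting that rarer events were not excluded.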